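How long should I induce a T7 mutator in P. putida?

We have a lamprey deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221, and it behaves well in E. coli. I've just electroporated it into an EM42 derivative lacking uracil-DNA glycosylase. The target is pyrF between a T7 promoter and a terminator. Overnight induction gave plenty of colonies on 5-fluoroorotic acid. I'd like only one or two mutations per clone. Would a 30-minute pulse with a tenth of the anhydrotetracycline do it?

Probably not, because the fusion is likely to be on before you add anything. With that cassette and backbone in an EM42 derivative, expect about 1-fold induction. There may be no dose response left to exploit, and you should assume mutagenesis began at electroporation.

This rests on limited evidence, and the cause is unknown. Other labs get anything from weak to strong regulation with Tet designs, some sharing your cassette's name, so check yours first.

1. Swap the fusion for GFP, leaving everything else unchanged.
2. Grow E. coli and your P. putida strain with zero or 0.5 µM anhydrotetracycline. Take cytometry samples at zero, one and two hours, alongside empty-vector cells as the dark reference.
3. Use the medians to calculate (induced − empty)/(uninduced − empty). A result near one with overlapping bright peaks means it is always on. Try lower doses only if the peaks separate.
4. If it is always on and you need a pulse, rework the regulator. Test any added switch by its functional output too.
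5. Otherwise, lower the load through the enzymes. Lamprey deaminase without glycosylase gives dozens of mutations per selected clone. Keeping repair intact, or using rat deaminase in your deletion strain, gives roughly one. These are loads after loss-of-function selection, so do not treat them as library averages.
6. Calibrate fresh transformants by dividing dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase alone in each repair background, since it can raise resistance severalfold without glycosylase. Rifampicin resistance provides a rough off-target check.
7. Sequence pyrF and the DNA past the terminator. Without glycosylase, expect mostly non-template-strand changes, while intact repair reverses the lamprey preference. In your deletion strain, one terminator only about halves downstream mutation density. Tandem terminators or a dCas9 roadblock might help, but need testing.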